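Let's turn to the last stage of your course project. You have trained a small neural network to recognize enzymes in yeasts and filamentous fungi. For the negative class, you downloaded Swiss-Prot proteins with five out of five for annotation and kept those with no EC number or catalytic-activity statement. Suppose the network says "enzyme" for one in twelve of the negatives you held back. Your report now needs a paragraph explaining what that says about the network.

Sort those negatives by the rest of their annotation before you write a word, and see which kinds get flagged. Five out of five tells you that a lot has been recorded. Some of it may describe catalysis, in places you never searched.

Why does that matter? The rate you see is (1 − c)f + cs, where c is the share of negatives that are enzymes, s is how often you flag those, and f is your real error rate. Imagine that a tenth are enzymes and you catch half. That supplies five percentage points without a single mistake. And please don't borrow test recall for s. Training on similar wrong labels may have taught the network to miss these very proteins.

So first, go to the latest release for all your negatives, flagged or otherwise. Pull names, families, EC and reaction fields, catalytic Gene Ontology terms, qualifiers and cautions. For retired entries, look for identical sequences in the archives.

Second, put your predictions away and apply ordered rules. Deal with inhibitors, pseudoenzymes and noncatalytic subunits early, or "protease inhibitor" will land among your proteases.

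Third, make four piles. Explicit EC, reaction or catalytic ontology annotation means enzyme. A name, family or tentative hint means likely enzyme. A known noncatalytic job with no catalytic evidence means nonenzyme. Anything thin or conflicting is uncertain. Read some from each pile and repair your rules.

Fourth, bring the predictions back. How big is each held-out pile, what is its average probability, and what fraction is flagged? If the enzyme piles attract disproportionate calls, labels are probably contributing. Calls in the nonenzyme pile are probably the network's fault.

Finally, report your one in twelve as positive calls among proteins lacking enzyme annotation. Beside it, put the nonenzyme rate with and without the uncertain pile, since clear cases may be easy ones. Remember that you assayed nothing, and homology can fool both the annotation and your network.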